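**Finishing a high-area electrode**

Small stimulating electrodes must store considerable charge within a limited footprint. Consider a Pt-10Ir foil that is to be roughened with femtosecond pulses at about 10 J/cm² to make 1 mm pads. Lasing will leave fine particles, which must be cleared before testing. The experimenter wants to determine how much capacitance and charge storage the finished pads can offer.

The customary ultrasonic bath removes more than debris from these pads. Within one minute in ethanol, it breaks away portions of the texture as long as about 10 µm. The remaining surface still appears richly structured, so anyone inspecting only the finished pad can mistake the effects of washing for those of the laser.

A jet of CO₂ snow is the better tool. Divide the pattern into segments and incline the nozzle at roughly 30° to the stage. Lase a segment, spray it, and move to the next. This removes visible loose nanoparticles and gives about the same shape stability in short-term cycling as sonication, while leaving higher capacitance and usually greater charge storage. Whether the difference in breakage causes the electrical difference remains unsettled.

Snow has its own price. It dislodges pieces up to about 4 µm, and cleaned pads generally store less charge than uncleaned ones. Implant use additionally requires tests of shedding and long-term performance. Where the goal is a clean pad with high capacitance, choose snow.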